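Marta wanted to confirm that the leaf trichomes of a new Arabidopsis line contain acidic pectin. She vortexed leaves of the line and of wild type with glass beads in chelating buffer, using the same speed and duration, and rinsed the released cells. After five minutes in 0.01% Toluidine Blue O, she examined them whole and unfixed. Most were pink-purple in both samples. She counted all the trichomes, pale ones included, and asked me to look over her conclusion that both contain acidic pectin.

Most people would try a five-minute stain first, and here that choice is sound. It misleads when trichomes have been released by gentle stirring, because those mostly stay faint at first and need about an hour, probably because less injured cells admit dye slowly. Marta vortexed hers, and vortexed trichomes generally take up the colour within five minutes. She also treated both samples alike and kept pale cells in her totals. There is no reason to repeat the work with a longer incubation. She can report acidic pectin in both genotypes as planned.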